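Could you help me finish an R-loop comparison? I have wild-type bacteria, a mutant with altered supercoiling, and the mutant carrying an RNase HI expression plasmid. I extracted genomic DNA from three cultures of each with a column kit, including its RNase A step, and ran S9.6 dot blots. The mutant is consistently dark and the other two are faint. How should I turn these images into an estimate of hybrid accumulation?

You will need another blot, since these images show only S9.6-reactive material. The antibody also recognizes double-stranded RNA, which RNase A can leave behind. This contaminant can be most abundant in the mutant and decline with extra RNase HI, reproducing your whole pattern.

1. From each identically extracted preparation, put two aliquots of about 300 ng into RNase III buffer.
2. Add about 2 units of RNase III to both to remove double-stranded RNA. Add RNase H to just one.
3. Incubate for three hours at 37°C, extract with phenol/chloroform and precipitate with ethanol.
4. Spot half of each on one membrane and probe.
5. For each culture, calculate hybrid signal = RNase III spot − double-digest spot.

Use each culture's own pair, because contamination varies among strains and a wild-type background cannot correct it. If a double digest is not almost blank, use more enzyme or time, and never count the residue as hybrid.

Your mutant may well retain a real excess. Report it as semiquantitative, with the plasmid rescue as supporting evidence.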